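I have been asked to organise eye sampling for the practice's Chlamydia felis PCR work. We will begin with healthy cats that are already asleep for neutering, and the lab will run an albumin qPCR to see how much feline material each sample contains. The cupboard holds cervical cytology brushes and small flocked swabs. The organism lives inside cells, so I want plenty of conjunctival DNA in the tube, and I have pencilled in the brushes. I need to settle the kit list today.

Albumin Ct reflects only cells that were reached, detached, held and then released during extraction. Stiffness mainly helps detachment, so I am crossing out the brushes. On healthy feline conjunctiva, I should expect roughly five times more host DNA from the small flocked swab, even with the cats asleep. Evidence across device models is thin, so I will randomise the devices to opposite eyes, extract identically and average each cat's brush Ct minus swab Ct. Assuming perfect doubling, two raised to that average is my swab-to-brush yield ratio.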